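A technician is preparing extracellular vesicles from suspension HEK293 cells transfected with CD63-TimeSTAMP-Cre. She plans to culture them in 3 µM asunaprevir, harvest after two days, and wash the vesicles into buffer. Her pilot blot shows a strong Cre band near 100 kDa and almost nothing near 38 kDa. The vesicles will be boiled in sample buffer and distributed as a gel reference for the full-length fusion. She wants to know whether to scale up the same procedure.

Scale up as planned, with asunaprevir in the culture. The reasoning follows from how the two bands arise.

Each molecule begins as a full-length fusion. If its NS3 protease cuts, its Cre moves from the band near 100 kDa to the band near 38 kDa. With T as total Cre per particle and c as the cleaved fraction, a vesicle carries T × c of free Cre and T × (1 − c) of fusion.

The inhibitor holds c near zero, and c barely changes after isolation, despite washing or warming. That causes trouble when someone needs soluble cargo, because T × c stays negligible and the batch has to be remade without drug. These vesicles, however, will serve as a reference for the intact protein. The useful quantity is T × (1 − c), and no step requires release. The drug allows the fusion to load while keeping it whole, so the pilot shows exactly the desired product.

The procedure is therefore the ordinary one.

1. Add 3 µM asunaprevir at transfection and maintain it until harvest, so that newly made fusion is protected throughout.
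2. Collect the medium at about 48 hours, clear cells and debris, and purify the vesicles as in the pilot.
3. Count particles and blot equal numbers from the pilot and the large batch with the Cre antibody.
4. Using an unsaturated exposure, calculate fusion/(free + fusion). Confirm that it is close to one and that the fusion band is strong enough at the intended loading.
5. Heat the material in sample buffer, divide it into single-use portions, and freeze it. Denaturation inactivates the protease.
6. Run one thawed portion before distribution to confirm that the band has survived handling.

Label the tubes with particle equivalents and the approximate band size, since a blot of this kind does not establish a precise percentage of intact protein.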